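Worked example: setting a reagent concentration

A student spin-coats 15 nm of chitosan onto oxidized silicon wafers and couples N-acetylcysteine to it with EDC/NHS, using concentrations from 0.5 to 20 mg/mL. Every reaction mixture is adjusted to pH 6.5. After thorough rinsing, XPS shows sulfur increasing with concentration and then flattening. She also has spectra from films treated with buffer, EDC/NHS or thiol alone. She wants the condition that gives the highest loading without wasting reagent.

Rising sulfur can mislead when an ultrathin adsorbed film lies on gold. There, excess thiol appears to bind the metal and displace the polymer, so concentrations must first be screened for thinning and increased substrate signal. These films, however, lie on silicon oxide, which has no comparable affinity for thiols. The reagent has no such route to replacing the coating, and the student can read sulfur as a measure of loading in the ordinary way.

First, she quantifies sulfur with the same acquisition settings and background treatment for every sample. Silicon produces an energy-loss feature near the S 2p region, so the buffer-treated film is a useful guide to the baseline.

Second, she fits the S 2p envelope. Thiol and disulfide lie near 164 eV, whereas oxidized sulfur and any sulfonate buffer residue lie at 168–169 eV. Her loading index is the total atomic percentage of sulfur multiplied by the fractional area of the 164 eV component.

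Third, she consults the controls. The buffer and EDC/NHS samples establish the blank, and the thiol-only sample shows how much reagent stays behind without coupling. Signal clearly above these levels supports grafting. Extra nitrogen or a stronger amide band would be weaker evidence, because the coupling agents can produce both.

Fourth, she plots the index against concentration and chooses the lowest concentration whose value matches the plateau within replicate scatter. If that lies toward the top of her range, she can accept it. Her pH adjustment has already guarded against dissolving the chitosan in acid.

Finally, as with any new coating, she incubates the selected surface under its intended conditions, for example for seven days in phosphate-buffered saline at 37 °C, and confirms that the layer and its sulfur remain. The start of the sulfur plateau then becomes her working concentration.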